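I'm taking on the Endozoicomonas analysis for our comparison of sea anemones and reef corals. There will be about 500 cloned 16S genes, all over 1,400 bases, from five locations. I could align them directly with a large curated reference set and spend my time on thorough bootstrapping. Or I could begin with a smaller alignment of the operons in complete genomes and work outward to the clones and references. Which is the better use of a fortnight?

Both routes have to turn gene sequences into statements about organisms, and each organism contributes more than one possible sequence. When a cell's own copies have diverged, their separation is real signal, which a tree will faithfully recover. Resampling the alignment only confirms it.

So the first route could give me beautifully supported clades that all live in the same bacterium. I'd overstate diversity, and depending on which copies each host happened to yield, I might announce an anemone specialist or overlook one. Curation wouldn't help, because the sequences aren't faulty.

I'll take the second route. Endozoicomonas can carry divergent 16S paralogs, and the genomes tell me which variants share a cell. I'll look for blocks that differ within strains and recur across them, and use these to type all 500 clones and every reference. Ambiguous ones go aside. The evidence on proportions is limited, but I'll allow for about a third lying outside the dominant type, check losses by host, and give a well-populated second type its own analysis.

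The second week goes to realignment and to likelihood, parsimony and Bayesian trees. Even within one type, they may conflict on something like two-thirds of splits. I'll describe as host-specific only clades that persist in the strict consensus, giving most weight to those from several animals and locations.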